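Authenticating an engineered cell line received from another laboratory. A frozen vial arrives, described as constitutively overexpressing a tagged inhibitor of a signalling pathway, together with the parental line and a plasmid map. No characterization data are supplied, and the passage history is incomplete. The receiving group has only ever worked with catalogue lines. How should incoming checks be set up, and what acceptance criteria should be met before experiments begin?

Quarantine both lines and accept them only once cleanliness, identity, expression and pathway inhibition are confirmed, which usually takes three to four weeks. Ask the sender for the selection dose, delivery method and any empty vector control, and check that your biosafety approval covers the line. Record the thaw as your own passage one and freeze a few vials at the first opportunity.

Test for mycoplasma by PCR after a week without antibiotics, and require a negative result. Send both lines for STR profiling. Human lines should match each other and the Cellosaurus reference by at least 80%, while other species need an appropriate panel or species test. STR profiling cannot distinguish engineered from parental cells, so also amplify and sequence the insert, which should match the map.

Blot for the tag, expecting a band of the predicted size only in the engineered line, and immunostain to check that most cells express it. Then stimulate both lines and measure a downstream phosphoprotein or target gene. Set the threshold beforehand, for example at least 50% inhibition in three independent experiments, with a clear parental response. Don't also require increased total inhibitor protein, since one that suppresses its own gene or a stabilising partner may work at or even below the parental level.

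Bank 10 to 20 vials, test a thaw and work within about ten passages. Patchy expression may be rescued by reselection or subcloning, but contamination, wrong identity or absent inhibition calls for a replacement vial or rebuilding the line.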